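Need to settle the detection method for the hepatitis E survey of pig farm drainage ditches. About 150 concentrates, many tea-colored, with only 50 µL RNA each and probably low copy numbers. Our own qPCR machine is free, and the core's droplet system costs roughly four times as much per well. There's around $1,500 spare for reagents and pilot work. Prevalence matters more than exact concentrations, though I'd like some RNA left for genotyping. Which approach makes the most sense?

I'd use one-step RT-qPCR on your own machine and spend the spare money on controlling inhibition. Droplet PCR's main advantage is quantification, which you need least. It isn't inherently much more sensitive, and its reverse transcription step can still be inhibited.

1. Use the broadly reactive Jothikumar ORF3 assay, preferably with the MGB probe modification, and an inhibitor-tolerant mix. Start with 5 µL of RNA in 20 µL, about 500 nM primers and 250 nM probe, for 45 cycles.
2. Budget the RNA first: 10 µL for duplicates, 5 µL for an inhibition check, 10 µL for repeats and 20 µL for genotyping, leaving 5 µL for losses. Freeze the genotyping aliquot separately at −80°C.
3. Pilot about ten extracts spanning the color range, ideally from spare material. Spike with HEV control RNA and compare neat, 1:5 and column-cleaned portions against spiked water. Also test neat portions with T4 gene 32 protein (25 ng/µL final) and non-acetylated BSA (400 ng/µL) in the mix. Humic inhibitors can survive columns, and gene 32 protein can relieve them where BSA alone does little, probably by assisting reverse transcription. The benefit varies between labs and may be smaller in a tolerant mix, so adopt it only if your pilot shows a gain, and then use it for standards too. Choose the mildest treatment that brings the delay within about one cycle, since dilution and cleanup both cost copies.
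4. Establish the detection limit with replicate low standards, then screen with an HEV RNA inhibition control in a separate well for every sample, plus blanks and a weak positive on each plate.
5. Define positivity beforehand. I'd accept two wells with proper curves and retest single positives, requiring a second positive well. Report negatives that remain inhibited as inconclusive, since counting them would understate prevalence.
6. Genotype by nested RT-PCR of ORF2 and Sanger sequencing, starting with the strongest positives. Those beyond about Ct 35 will often fail.

I'd allow roughly $600 for mix and controls, $400 for additives and cleanup, $300 for genotyping and $200 in reserve, subject to local prices.

Droplet PCR becomes worthwhile for a subset if dark extracts stay inhibited after additives and cleanup, or if you later need firm concentrations. Try a few spiked extracts at the core before committing. If you have leftover concentrate, re-extracting the worst samples with a kit designed for soil is another good fallback.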